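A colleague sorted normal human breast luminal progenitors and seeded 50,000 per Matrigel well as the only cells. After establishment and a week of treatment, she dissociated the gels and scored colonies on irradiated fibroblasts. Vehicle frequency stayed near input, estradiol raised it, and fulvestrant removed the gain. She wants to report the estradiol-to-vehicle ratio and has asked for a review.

Calling her ratio an underestimate because fibroblasts appear in the protocol would be a mistake. Masking arises when feeders share the treatment gel, where they raise progenitor frequency themselves and inflate the vehicle baseline. Her gels held only progenitors, and vehicle stayed near input. Fibroblasts entered afterward, equally for every arm.

She should divide colonies by epithelial cells plated and report the ratio as planned, describing it as a change in frequency. Estradiol responses vary between laboratories, so she should check that hers repeats across donors.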